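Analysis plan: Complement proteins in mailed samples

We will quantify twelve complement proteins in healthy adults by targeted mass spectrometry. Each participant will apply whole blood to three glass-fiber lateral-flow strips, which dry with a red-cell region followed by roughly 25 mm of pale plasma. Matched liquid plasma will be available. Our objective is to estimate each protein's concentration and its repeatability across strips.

We will extract one full-width piece spanning 5–20 mm from the red-cell boundary. The nearer band will be excluded because, however clean it looks, its protein yield per area can approach twice that of the remainder. Fixing the window controls the gentler decline beyond it.

Where replicates show panel-wide offsets, we will calculate response × (mean total protein across strips / that strip's total protein), retaining unadjusted values for comparisons between participants.

Because this window has little validation, we will first profile successive 5 mm segments and check agreement with liquid plasma.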